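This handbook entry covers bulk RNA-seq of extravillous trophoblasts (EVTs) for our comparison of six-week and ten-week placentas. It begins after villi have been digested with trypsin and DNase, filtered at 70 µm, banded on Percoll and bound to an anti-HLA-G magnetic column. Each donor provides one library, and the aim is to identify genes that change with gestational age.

Digestion sheds multinucleated syncytial fragments that are weakly HLA-G positive and can elute alongside EVTs. Unequal carryover could masquerade as an age effect.

1. Elute into about 1 mL of buffer on ice to preserve RNA.
2. Inspect several hundred objects with Hoechst and bright field, recording diameters and nuclear counts, because these distinguish fragments from the smaller, mononucleated EVTs.
3. **Remove the large multinucleated bodies by micropipette from a shallow dish.** This step matters most, since even a few contribute substantial RNA. Retain some for comparison.
4. If picking is impractical, test a roughly 20 µm strainer, because 40 µm passes small fragments. Filtration is unvalidated, so measure EVT loss.
5. Aim for no fragments among 600 recounted objects, which indicates less than about 0.5% carryover.
6. Pellet at 300 × g for 5 minutes at 4°C, rinse in 1 mL of cold PBS, repellet and lyse promptly to limit degradation.
7. Verify that CGB expression is far below that of the retained fragments. CSH1 and PSG genes cannot establish contamination, because EVTs also express them.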